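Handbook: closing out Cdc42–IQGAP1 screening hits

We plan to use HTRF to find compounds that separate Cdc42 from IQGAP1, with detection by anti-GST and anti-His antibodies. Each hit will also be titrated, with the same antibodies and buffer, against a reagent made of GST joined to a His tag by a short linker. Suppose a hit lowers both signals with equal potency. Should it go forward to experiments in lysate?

Reject the hit, and document the decision as follows.

1. Check what the control reagent contains, because this determines what a falling signal means. Rejection would be premature if the reagent were Cdc42 carrying both tags. Some compounds that disrupt the native Cdc42–IQGAP1 complex lower that reagent's signal with no partner present, while leaving the tags alone unaffected. Such compounds are kept and tested for selective binding to Cdc42.

2. Record that our reagent consists only of two tags and a linker. It contains no Cdc42, so an effect on Cdc42 cannot account for the loss of signal. This experiment already is the tag-only control.

3. Overlay the two dose responses. The antibodies and buffer match, so the curves can be compared directly. Equal potency means that an effect on the tags or their detection is enough to explain the original hit.

4. Save the binding assays and co-immunoprecipitations for compounds that spare this reagent. Log this one as assay interference and remove it from the follow-up list.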